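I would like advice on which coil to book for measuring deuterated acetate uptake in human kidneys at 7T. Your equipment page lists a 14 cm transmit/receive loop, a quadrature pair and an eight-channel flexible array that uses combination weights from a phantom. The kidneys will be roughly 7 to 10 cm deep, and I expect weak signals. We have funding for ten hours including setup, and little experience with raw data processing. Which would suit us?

I'd book the quadrature pair and aim for one kidney. It's the best balance of sensitivity at depth and simple processing, with up to about 40% more SNR than a comparable linear coil and a single combined signal that standard software can fit.

The 14 cm loop is the fallback. It's easy to position and can work in slim participants, but sensitivity and flip angle fall considerably between 7 and 10 cm. The array is better if you need both kidneys at once, and could match or beat the pair. However, flexing and loading change each element's phase, so phantom weights can partly cancel the signal in a person. I'd choose it only if someone can recalculate the weights from each participant's water signal for you.

Spend the first hour on a saline phantom with a deuterated target at kidney depth, calibrating the flip angle there. Use the next 90 minutes on an undosed volunteer. That leaves three two-hour acetate sessions and 90 minutes spare. If you can't see natural abundance water clearly in a kidney voxel within about ten minutes, enlarge the voxels or try another coil before spending any tracer.

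Lie the participant supine on the coil, which keeps the distance short and limits coil movement with breathing. Check the placement on proton localisers, and confirm when booking how you'll get those and shim with this coil in place. Start with weighted 3D CSI, voxels of 15 to 30 mL, a TR of about 350 ms and five to ten minute blocks that you can average afterwards. You need that localisation because back muscle would otherwise dominate.

Acetate appears near 1.9 ppm, close to natural abundance fat at 1.3 ppm, so take a baseline in every session to avoid counting fat around the kidney as uptake. The same scan gives you a water reference for quantification.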